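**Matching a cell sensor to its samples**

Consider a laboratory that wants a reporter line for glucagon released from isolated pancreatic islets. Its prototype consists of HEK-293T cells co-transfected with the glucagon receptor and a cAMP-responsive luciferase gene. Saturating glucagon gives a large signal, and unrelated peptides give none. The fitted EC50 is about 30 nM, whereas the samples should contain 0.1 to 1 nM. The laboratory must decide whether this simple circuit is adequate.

The decision requires an EC50 from cells with a stably integrated receptor. Transient assays are suitable for choosing promoters and testing specificity, but they can underestimate sensitivity by upwards of two orders of magnitude. The probable cause is wide variation in plasmid copy number among cells. Optimizing DNA doses should not be trusted as a remedy, because the variation persists at each dose.

The receptor is therefore placed under a constitutive promoter in a selectable Sleeping Beauty transposon, ideally with the reporter in a second transposon bearing another marker. For 600,000 cells, a 16-hour transfection uses 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. Selection lasts about ten days and must kill untransfected controls. Starting concentrations are 5 µg/mL blasticidin and 2.5 µg/mL puromycin, according to the markers.

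The resulting pool, transfected with reporter if necessary, is assayed beside transient and receptor-free cells using the same reporter, medium and schedule. Triplicate wells receive vehicle or 1 pM to 10 µM glucagon for about 24 hours. Responses are fitted to

Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h),

where c denotes concentration and h the Hill slope. Both plateaus must be present, and log EC50 is compared across independent experiments.

A low EC50 alone is insufficient: when h is 1, a concentration one tenth of the EC50 produces only 9% of the response range. Sample concentrations must yield graded signals above the vehicle mean plus three standard deviations.

For a permanent line or a marginal pool, single cells are sorted and a few dozen clones screened. Amplification is justified only when stable cells fail. Final checks cover antagonist blockade, islet medium and stability during passaging.

The shift rests on limited evidence and supplies no correction factor. It may not occur in rapid second-messenger assays, and sensors destined for transient use should be characterized transiently.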